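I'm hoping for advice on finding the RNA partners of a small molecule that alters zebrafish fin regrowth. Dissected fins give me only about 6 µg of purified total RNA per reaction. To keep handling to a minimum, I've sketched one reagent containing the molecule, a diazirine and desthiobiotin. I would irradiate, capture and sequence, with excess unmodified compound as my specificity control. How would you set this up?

Even with so little RNA, replace the desthiobiotin with a compact alkyne. Irradiate first, then attach desthiobiotin azide by copper-catalysed click chemistry before capture. Expect to forfeit about half your material.

A tag present during irradiation can get crosslinked to unrelated transcripts, drowning out genuine partners in the reads. Successful competition won't rule that out. Run a matched alkyne-diazirine probe without your molecule alongside, and measure enrichment against it.

This lesson comes from limited bacterial work, so use qPCR to verify that your control recovers almost no fin RNA.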